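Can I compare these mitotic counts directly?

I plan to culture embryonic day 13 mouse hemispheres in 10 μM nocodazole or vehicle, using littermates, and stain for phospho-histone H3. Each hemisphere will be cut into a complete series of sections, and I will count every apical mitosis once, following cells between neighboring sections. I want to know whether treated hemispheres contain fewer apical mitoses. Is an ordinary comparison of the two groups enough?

Your complete series gives a total per hemisphere, and that settles it. Trouble arises with counts per unit length. In day 13 mouse cerebral wall slices, 10 μM nocodazole lengthens the apical surface about 1.2–1.3-fold, enough to lower density by about 20% with no mitoses lost. Labs differ on this, so anyone reporting density should measure their own lengthening, and can multiply the treated density by it. You will count each cell however far it sits from its neighbors, so spreading cannot dilute your result. Compare the totals as planned.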